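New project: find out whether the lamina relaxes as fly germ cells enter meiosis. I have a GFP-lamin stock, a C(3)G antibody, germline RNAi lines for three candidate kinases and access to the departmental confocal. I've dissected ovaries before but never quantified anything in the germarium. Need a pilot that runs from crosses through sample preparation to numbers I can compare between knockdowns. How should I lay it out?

I'd measure detergent-resistant GFP-lamin and its distribution in unextracted nuclei as proxies for relaxation, comparing meiotic with premeiotic nuclei in each germarium. Establish those differences in controls first.

1. Combine GFP-lamin with nanos-GAL4, allowing a few generations, then cross to each RNAi line and a matched mCherry RNAi control at 25°C. Feed the daughters wet yeast for two days.
2. Dissect ten females per genotype in Schneider's medium and tease the ovarioles apart so that detergent reaches the tips.
3. Split them between buffer alone and Triton X-100. Try 0.1% and 0.5% for two and five minutes, choosing conditions that spare premeiotic rims.
4. Fix afterwards in 4% formaldehyde for 15 minutes, then stain for C(3)G and DNA.
5. Image ten germaria per condition at 63x with 0.5 µm steps and identical settings, from each of three independent crosses.
6. Measure background-subtracted rim GFP, blinded, in region 2a nuclei with C(3)G threads and in region 1 germ cells. Calculate one ratio per germarium and divide by the genotype's buffer-only mean.
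7. In buffer-only germaria, also measure the background-subtracted rim to interior ratio in single equatorial planes, and divide region 2a by region 1. In worms, a partial defect can block lamin's inward shift while extraction looks normal. Flies may differ, so check that your controls show the shift.

Values below one on either measure suggest loosening, and a knockdown that restores them toward one is your candidate. Verify depletion before trusting a negative, and stage by position if C(3)G disappears. If germ cells are lost, try the later-acting bam-GAL4. If extraction is erratic, try FRAP on live germaria.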